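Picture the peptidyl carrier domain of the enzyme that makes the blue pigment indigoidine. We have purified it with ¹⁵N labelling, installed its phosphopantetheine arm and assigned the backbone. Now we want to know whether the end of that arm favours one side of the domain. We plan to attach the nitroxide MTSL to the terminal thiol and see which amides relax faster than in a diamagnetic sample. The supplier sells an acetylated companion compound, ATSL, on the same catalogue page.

Make your diamagnetic sample by adding ascorbate to the very MTSL sample you have just measured. The two states then differ by one hydrogen atom, which gives you the best chance that the arm behaves identically in both.

Why pass over ATSL? A swinging arm is sensitive to its cargo, and that small acetyl group can make it settle into two long-lived states. You see one mass, yet the amides you care about most each give two peaks. Pick either one and you have lost about half your reference intensity, so the ratio rises and the distance comes out too long.

Here is the order of work. Record a holo HSQC. Treat protein free of reductant with a tenfold excess of MTSL at 20 °C for 16 hours, clean it up by size exclusion, and check its mass. Collect everything paramagnetic now. For amide proton R₂, try delays around 0, 8, 16 and 24 ms, then tune them to the decay you see.

Next, pipette in a fivefold excess of ascorbic acid from a 200 mM stock and wait two hours at 25 °C. Never substitute DTT or TCEP, because they cleave off the label. Check the pH, make sure the missing peaks are back and steady, and measure again.

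Lay this spectrum over holo, count the peaks, and compute Δδ = √(0.5ΔδH² + 0.1ΔδN²). You want small shifts, and you must reject doubling. Then Γ₂ is the paramagnetic R₂ minus the reduced R₂. A vanished peak tells you only that the label sometimes comes within roughly 10 Å, and broadening within about 12 Å of the attachment serine needs no docking at all.

Our knowledge of this failure comes from just one protein. If yours dislikes ascorbate, you may try ATSL, but put it through that same inspection.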